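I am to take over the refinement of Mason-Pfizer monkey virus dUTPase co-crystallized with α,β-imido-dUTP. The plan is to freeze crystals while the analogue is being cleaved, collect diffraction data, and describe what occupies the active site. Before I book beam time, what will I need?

I will need a product structure, and how I make it matters most. My instinct is to soak in dUMP. However, partly reacted crystals of this pair have an extra peak within bonding distance of the α-phosphorus, and soaked dUMP leaves it empty. That could tempt me to build five bonds to phosphorus. Co-crystals left to finish reacting hold dUMP differently, with an oxygen that lands in that peak.

So I should set up spare drops under identical conditions and leave them for over 4 days. The calendar alone won't tell me they are ready, because excess analogue can keep substrate in the site. I want omit maps with no β- or γ-phosphate left.

Then I can superpose the finished structure on the earlier one, estimate substrate occupancy q from the leaving group, and give the aged product 1 − q. A pentacovalent model will fit the peak about as well, but the mixture better explains a leaving group weaker than the α-phosphate. I'll reserve those spare drops on the first day.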